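Standard stocks have peculiarities of their own, which are easily mistaken for findings.

Wheat geneticists locate markers using lines that lack the end of a chromosome. A line can retain a piece of the tip too small to see, so markers on that piece are placed much too near the centromere.

Dengue researchers test drugs in mice lacking interferon receptors. A drug that works in normal cells can fail in these animals, possibly because it needs interferon signalling. In both fields, a property of the stock can be credited to the thing being tested.

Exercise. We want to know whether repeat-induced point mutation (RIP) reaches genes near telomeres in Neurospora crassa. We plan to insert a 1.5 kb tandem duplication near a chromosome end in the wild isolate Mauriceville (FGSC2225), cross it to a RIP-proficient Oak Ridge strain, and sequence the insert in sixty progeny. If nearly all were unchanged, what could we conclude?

Solution. A negative result would rest on one customary host, and a host lacking the necessary machinery gives negatives whatever is tested. The insert's position is under examination, like the marker's location or the drug's efficacy, while Mauriceville is taken on trust, like the wheat line or mouse. We could wrongly announce that telomeres shelter repeats.

No such conclusion follows, because Mauriceville is largely RIP-deficient, probably owing to a mutation in rid. Expect about 5 mutations per cycle in its genome, where a proficient one gains about 135. The Oak Ridge partner does not rescue it, so the insert would probably escape anywhere. Check rid and RIP activity separately for each parent. Then build the duplication in a proven proficient background, both near the telomere and at an internal site, and compare those crosses.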